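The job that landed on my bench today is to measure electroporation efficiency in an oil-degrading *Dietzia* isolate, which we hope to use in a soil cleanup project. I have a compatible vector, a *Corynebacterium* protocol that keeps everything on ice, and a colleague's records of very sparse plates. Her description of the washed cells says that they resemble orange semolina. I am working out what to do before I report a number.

That texture means aggregates, so a low number might reflect our handling. Chilled washes can clump some actinomycetes, whatever their relatives tolerate, and buried cells probably receive little DNA. Whether warmer washing helps *Dietzia* is something I must test.

I will divide one culture between cold and room-temperature washes, examine both microscopically, and equalize density and time on ice before identical pulses. Efficiency is colonies ÷ (micrograms of DNA × fraction plated). After repeating with fresh cultures, I will let dispersion and yield choose the temperature, and report it with the number.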